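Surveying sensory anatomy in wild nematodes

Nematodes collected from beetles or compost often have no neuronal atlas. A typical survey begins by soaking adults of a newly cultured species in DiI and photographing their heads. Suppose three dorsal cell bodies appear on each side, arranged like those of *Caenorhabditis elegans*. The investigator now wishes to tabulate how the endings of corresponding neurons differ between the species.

Homologous neurons can gain or lose dye uptake while the overall pattern stays the same. The dorsal trio is ASK, ADL, ASI in *C. elegans*, yet probably ADF, ASK, ADL in *Pristionchus pacificus*, whose anterior cell bears two cilia on a bulbous base. Matching by position would compare the wrong neurons throughout.

Build a fresh map for each species. First seek ADL's axon, which bypasses the amphid commissure and branches on entering the nerve ring laterally. Then assign its neighbors provisionally, using position and independent markers. Compare endings last.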